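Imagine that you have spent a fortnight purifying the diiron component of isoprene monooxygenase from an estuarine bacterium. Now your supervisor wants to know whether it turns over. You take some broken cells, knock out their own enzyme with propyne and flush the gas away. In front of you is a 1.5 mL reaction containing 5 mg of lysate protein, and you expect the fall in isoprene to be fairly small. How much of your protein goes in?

Most of you would say as much as possible. But think about what that protein needs. It cannot keep turning over without reductase, ferredoxin and coupling protein, and your vial holds a fixed ration of each. Flood it with oxygenase and, we suspect, one molecule holds the coupling protein while another holds the ferredoxin, so that few have everything. The mechanism is unsettled, but the total rate really can fall, and you might throw away a fortnight's good work.

So multiply your lysate protein by 0.1. That gives half a milligram. At 1.25 mg you might already see nothing. Since this is only a rough guide, set up 0.125, 0.25 and 1 mg too, keeping the lysate the same. Put that top dose into mock-treated lysate as well. If it slows that lysate down, you know your addition inhibits.

Then subtract the propyne-only rate and divide by the milligrams added, using just the doses where doubling the enzyme doubles the gain. And if every vial is flat? Use less, or supply ferredoxin and coupling protein mole for mole with the oxygenase, before you pronounce it dead.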